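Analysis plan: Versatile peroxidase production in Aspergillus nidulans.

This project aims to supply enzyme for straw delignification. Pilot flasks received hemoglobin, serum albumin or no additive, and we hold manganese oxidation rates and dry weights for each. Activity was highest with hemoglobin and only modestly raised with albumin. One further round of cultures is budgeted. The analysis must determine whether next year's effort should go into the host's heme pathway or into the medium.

Data like these can be generated in two ways, because hemoglobin delivers both heme and protein. Albumin does not reliably separate them. With manganese peroxidase in Aspergillus niger, it recovers little of a gain that heme-free soy or milk can reproduce in full, even in a ΔprtT host. Reports are inconsistent, so we will verify the behavior in our own species.

The final round will include soy protein at 5 g/L and skim milk at 7.5 g/L from autoclaved stocks, filtered hemoglobin at matching protein doses, and an unsupplemented baseline. Fresh hemin will be tested alone and with soy. Every flask will contain 5 g/L casamino acids to help account for amino acid nutrition.

For each of four days, we will use blank-corrected activities to calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented). A value near or above one for soy or milk will mean that added heme is unnecessary for that titre, whatever albumin does. Work will then turn to protein dose, proteolysis and secretion. The heme pathway will take priority only if hemin itself raises activity.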